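When an incidental trait improves a score, groups with more of that trait seem to excel at whatever is being scored.

Dopamine transporter scans provide one example. Fitting a small head to a standard template leaves the striatum, the brain region of interest, disproportionately large. Averaging a set number of its brightest voxels then captures only the peak, exaggerating binding.

Pectin-cutting enzymes may provide another. Their substrates are compared by methylation, but also vary in length, and shortness is correlated with quicker cleavage. A broken-up, heavily methylated batch can suggest a chemical preference that the enzyme lacks.

**Apply it**

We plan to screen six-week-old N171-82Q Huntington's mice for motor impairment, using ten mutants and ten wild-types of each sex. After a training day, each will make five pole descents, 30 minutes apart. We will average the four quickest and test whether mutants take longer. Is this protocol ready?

One number is standing for an ability, although other traits could improve it and disguise a weakness.

| Score | Intended property | Other contributor |
|---|---|---|
| Binding ratio | Transporter binding | Small head |
| Cleavage rate | Methylation preference | Probably short chains |
| Descent speed | Coordination | Possibly sliding or haste |

The mutants could therefore be passed as unaffected. Scans can be corrected geometrically, but the explanation in mice is untested, so additional observations are needed.

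Young N171-82Q mice can descend faster than controls despite rotarod deficits. This applies at 6 and 10 weeks, while males can be slower at 14. Revise the protocol:

- Pilot your apparatus, because the evidence across laboratories is inconsistent.
- Use a two-sided test.
- Record starting latency, turning time, total time, slides and falls from video.
- Also analyse controlled descents alone, since the quickest trials may favour slides, and report exclusions by genotype.
- Compare times with rotarod performance and beam slips before calling the mutants unimpaired.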